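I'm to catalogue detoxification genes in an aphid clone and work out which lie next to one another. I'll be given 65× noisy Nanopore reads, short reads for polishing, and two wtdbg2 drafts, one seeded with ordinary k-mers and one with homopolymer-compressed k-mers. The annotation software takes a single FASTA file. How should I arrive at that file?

I have two reconstructions of one thing, made by different routes, and room for one. Taking the higher score is tempting, but a total conceals where each route failed, and the failures needn't coincide.

These seeds probably pick up different read overlaps. If I simply choose a draft, my catalogue could come out short, and a cluster could be split across contigs although the other draft has it whole.

So I'll treat the runs as possibly complementary: they can carry different genes and joins, and a merge can be fuller and more continuous than either. First I'll compare BUSCO identifiers from identical searches, and align the drafts for bridged breaks. If the weaker contributes, I'll run quickmerge, with the more complete as query, `-ml 10000` and `-l` around the other's N50. Spurious copies would mislead my catalogue, so the merge must improve completeness and contiguity at matched polishing without appreciable added duplication or excess length. Then I'll polish, purge haplotigs and annotate.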